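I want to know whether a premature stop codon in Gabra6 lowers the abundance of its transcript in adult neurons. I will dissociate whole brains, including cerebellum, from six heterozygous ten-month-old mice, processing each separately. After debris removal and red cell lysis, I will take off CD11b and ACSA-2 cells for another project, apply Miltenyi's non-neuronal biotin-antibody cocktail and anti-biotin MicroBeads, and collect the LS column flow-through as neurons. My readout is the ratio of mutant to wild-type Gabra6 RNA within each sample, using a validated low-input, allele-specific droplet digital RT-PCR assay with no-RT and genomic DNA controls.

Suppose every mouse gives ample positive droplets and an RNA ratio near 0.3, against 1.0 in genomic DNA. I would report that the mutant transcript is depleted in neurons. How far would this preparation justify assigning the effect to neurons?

The flow-through is only what the beads failed to catch, so I should expect some oligodendrocytes, endothelial cells and leftover glia among the neurons, though results differ between laboratories and some obtain high purity. But a contaminating cell can move my ratio only in proportion to the Gabra6 RNA it brings, and Gabra6 expression is essentially confined to mature granule neurons of the cerebellum and their relatives in the cochlear nucleus. With the cerebellum included, those cells should supply nearly every positive droplet. Even if contaminants made only wild-type message, they would have to contribute more than half of all the Gabra6 RNA to drag a true ratio of 1.0 down to 0.3. That is not plausible.

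Adult neurons break easily, so free RNA and cell fragments will also pass through the column. Any Gabra6 message in that material still came from granule neurons. Likewise, losing neurons during debris removal or the CD11b and ACSA-2 steps costs me yield, but each lost cell takes both alleles with it, and ample droplets would show that enough remained.

Could the handling create the imbalance? Dissociation stress tends to suppress translation, which nonsense-mediated decay requires, so it should let mutant message recover. Cells stripped of cytoplasm would be richer in nuclear RNA that has not yet faced decay. Both would push the ratio toward 1.0. A pause in transcription could push it the other way, but only if the mutant message were already less stable. The exact value might therefore differ a little in intact tissue, while the direction should hold.

Genomic carryover would also pull toward 1.0, and the no-RT wells cover it. A probe that favoured the wild-type sequence would have skewed the genomic ratio too, and the assay is validated at low input. Agreement across six separately processed mice makes chance an unlikely explanation.

I can be confident in assigning the effect to neurons, because the gene's restricted expression supplies the specificity that the column alone could not. I will go ahead as planned and report that the mutant transcript is present at about 30 percent of the wild-type level in adult Gabra6-expressing neurons, predominantly cerebellar granule cells.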